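Does one glowing marker prove that a cell expresses everything it was given? My reading on transfection says no. With three or more premixed plasmids, many marked cultured cells fail to express the whole set, for unknown reasons, so output per fully expressing cell is underestimated. Evidence of one event is being accepted for another.

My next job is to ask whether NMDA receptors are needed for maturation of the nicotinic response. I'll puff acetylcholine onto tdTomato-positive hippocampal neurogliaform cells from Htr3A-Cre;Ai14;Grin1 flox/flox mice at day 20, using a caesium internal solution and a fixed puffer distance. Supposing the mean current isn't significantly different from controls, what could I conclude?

My tdTomato corresponds to the visible plasmid, and loss of NMDA current to the unseen ones. The resemblance is in the inference, and needn't be in the mechanism. If many red cells keep their receptors, a real effect shrinks, and I might declare the receptors dispensable when they aren't.

This driver does leave many. Only about a quarter of labelled cells have no synaptic NMDA current, while half have NMDA/AMPA ratios above 1, much as at days 6–11. Nkx2.1-Cre empties nearly every cell of that current using the same allele, so calibration can't be borrowed between drivers. A pooled negative would tell me little.

Another colour wouldn't report receptor function, so I'll measure it. After the puffs, with GABA receptors blocked, I'll take AMPA current at −70 mV, block it, and take NMDA current at +50 mV. I'll plot nicotinic current against the ratio, and compare cells below the control minimum with escapers in the same slices.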